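A quick look at a fixed, stained fly larva suggests that its skin lacks the protein Basigin, since nearby nerves glow. Add the antibody before fixing, however, and the skin stains too. Fixation possibly obscures the binding site there.

The immune receptor Siglec-1 can also be underestimated. Sugars on its own cell engage it and impede a particular antibody, which binds better once they are removed. In each case, a protein's circumstances determine how much of it gets seen.

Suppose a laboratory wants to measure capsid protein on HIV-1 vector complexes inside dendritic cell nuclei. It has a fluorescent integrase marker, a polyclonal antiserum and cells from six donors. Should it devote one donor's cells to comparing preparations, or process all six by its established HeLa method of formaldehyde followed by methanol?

Success in HeLa cells may be as misleading as those glowing nerves. Nuclear capsids have their own counterpart to the sugars, the host protein CPSF6, and any remaining concealment would resemble capsid loss.

The comparison is worth a donor. HeLa-derived cells need only methanol or the CPSF6-displacing drug PF74, but SupT1 and activated primary CD4+ T cells need both. For dendritic cells, that is grounds for suspicion. Test neither, each and both, starting with 15 µM PF74 for two hours before fixation and ten minutes of ice-cold methanol afterwards. Keep the shortest pulse that works, checking nuclear spot numbers against a DMSO solvent control. Study location, capsid integrity and DNA exposure without PF74, which can change all three.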